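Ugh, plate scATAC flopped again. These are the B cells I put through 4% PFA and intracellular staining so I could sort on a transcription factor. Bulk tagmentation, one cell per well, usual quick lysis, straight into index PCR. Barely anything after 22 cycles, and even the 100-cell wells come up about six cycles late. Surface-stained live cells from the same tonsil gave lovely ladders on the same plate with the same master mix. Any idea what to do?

Add a proper crosslink reversal before PCR. Quick lysis won't free DNA after 4% PFA, and your live controls clear the PCR reagents.

Sort into about 2 µL of 50 mM Tris pH 8, 50 mM NaCl, 0.2% SDS and 20 µg/mL proteinase K. Seal tightly and incubate overnight at 65°C under a heated lid. Quench the SDS with at least a tenfold excess of Tween-20, dilute into PCR mix, and gap fill at 72°C for five minutes before cycling. Don't kill the protease at 95°C, because fragments denatured before gap filling won't amplify. If it carries over, use an inhibitor or a bead cleanup.

Pilot this on 100-cell wells, comparing quick lysis, reversal, and reversal plus cleanup, with live cells alongside. If qPCR shows most of the six-cycle gap closing, move on to single cells. If only the cleaned wells work, you have SDS or protease carryover.

Should the fixed wells still lag after cleanup, tagmentation is probably suffering too. Try 1% methanol-free formaldehyde for ten minutes with a glycine quench, checking that your transcription factor stain still resolves. Include fixed cells that skip staining, to expose any damage from the permeabilization buffer. If the antibody demands harsh fixation, use it to find a surrogate surface gate and sort those cells live.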